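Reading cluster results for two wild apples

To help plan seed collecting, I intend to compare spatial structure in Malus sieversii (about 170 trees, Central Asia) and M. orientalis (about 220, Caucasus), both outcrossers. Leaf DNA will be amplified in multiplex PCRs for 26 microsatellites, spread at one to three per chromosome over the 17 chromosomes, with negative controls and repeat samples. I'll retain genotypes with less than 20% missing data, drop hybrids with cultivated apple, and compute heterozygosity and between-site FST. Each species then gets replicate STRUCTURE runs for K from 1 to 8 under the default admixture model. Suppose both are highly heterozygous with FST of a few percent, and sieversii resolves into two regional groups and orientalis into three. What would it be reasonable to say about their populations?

Let's put the markers on the board first. With 26 loci on 17 chromosomes, some must share a chromosome, and STRUCTURE treats them as independent within populations. If they travelled together, we would count some evidence twice. But only about a dozen of the 325 possible pairs share a chromosome, and in large outcrossing populations recombination usually removes associations over all but short distances. To manufacture regional groups, several pairs would need to be tightly associated and dominate the signal. That is unlikely here, and rerunning with one locus per chromosome is an easy check.

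Now let's consider what a cluster means when FST is only a few percent. Twenty-six variable microsatellites in around 200 trees can detect modest frequency differences, so finding groups is compatible with low differentiation. However, STRUCTURE can also divide a gradual geographic trend into blocks, especially where sampling has gaps. That could plausibly affect the exact number of groups and how sharp their borders look. It wouldn't remove the regional differences that matter for collecting, and plotting ancestry and genetic distance against geography will help us tell steps from gradients.

Putting this together, we can say that both species are genetically diverse and weakly differentiated, with most marker variation held within sites. That fits outcrossing and substantial present or historical gene flow. On top of it lies modest regional structure, best summarised in our samples as two groups in M. sieversii and three in M. orientalis. We shouldn't read those as isolated lineages, or take three versus two to mean that orientalis is more strongly divided. For seed collecting, we should cover every regional group, sample many well-spaced mother trees at several sites within each, and include contrasting habitats, since these markers say little about local adaptation.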